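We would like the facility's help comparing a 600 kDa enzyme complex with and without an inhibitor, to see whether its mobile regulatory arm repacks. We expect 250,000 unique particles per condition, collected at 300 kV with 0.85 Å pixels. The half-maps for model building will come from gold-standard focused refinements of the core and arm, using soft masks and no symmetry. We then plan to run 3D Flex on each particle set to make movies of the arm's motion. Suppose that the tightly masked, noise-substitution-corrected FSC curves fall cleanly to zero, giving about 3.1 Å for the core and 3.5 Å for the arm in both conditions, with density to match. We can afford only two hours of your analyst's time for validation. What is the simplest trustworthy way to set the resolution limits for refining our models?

My starting point is to refine each model to the FSC 0.143 resolution of its own focused map, so I am looking for anything that would make those numbers misleading here.

I would first suspect the tight masks, since masking both half-maps can create correlation. But the curves are corrected by noise substitution, and the refinement masks are soft. Duplicated particles or noise shared between halves could also inflate the FSC, yet the particles are unique, the halves are refined independently, and the curves fall cleanly to zero. Sampling is no constraint either, because Nyquist is 2 × 0.85 = 1.7 Å.

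Could 3D Flex compromise the estimate? I would worry if its reconstructions supplied the half-maps, since a deformation model shared between halves complicates their independence. Here it only makes movies afterward, so it cannot affect the maps used for building.

Next I wonder whether the well-ordered core is lending its resolution to the mobile arm. That could happen with one global figure, but the arm has its own refinement, its own FSC and density consistent with 3.5 Å. Some peripheral loops may be worse, which I would expect atomic B factors and ordinary building judgment to accommodate.

Finally, could a difference in data quality masquerade as repacking? Both conditions have the same particle count, imaging settings, processing and regional resolution, so I see no mismatch that calls for different limits or extra filtering. Whether a particular small shift is convincing will depend on its local density, but that does not change the cutoff.

I would use the corrected gold-standard FSC values at 0.143 as they stand: 3.1 Å for the core and 3.5 Å for the arm in both conditions, refining each against its own focused map. Given the curves and density you describe, I am highly confident that these limits are appropriate, and I expect setting them to take well under the analyst's two hours.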